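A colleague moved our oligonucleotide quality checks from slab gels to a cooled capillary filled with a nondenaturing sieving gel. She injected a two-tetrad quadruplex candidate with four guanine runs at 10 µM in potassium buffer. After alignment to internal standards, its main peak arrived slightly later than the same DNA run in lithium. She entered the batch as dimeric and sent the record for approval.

The entry should read "strand number unassigned" until there is independent evidence. A sieving capillary responds to shape just as a slab does. Loop arrangement can slow a single folded strand enough to put it behind unfolded DNA, where multimers also travel. The few known examples come from slab gels, so their exact positions should not be assumed here.

The cheapest addition is a melting cycle at the injected 10 µM, recorded at 295 nm and 0.2°C per minute. A gap between heating and cooling favours association, while overlap is only suggestive of a monomer.

Stronger evidence comes from imino NMR followed by transfer into D2O. A two-tetrad monomer has several of its eight resonances above 12.0 ppm and loses them all at once. A multimer has most below 11.7 ppm and retains some the next morning. For mixtures, separate tenfold reductions in DNA and potassium reveal monomer signals by their relative growth.

The revised record should list each measurement's concentration, because finding dimers at NMR strength does not identify a peak injected at 10 µM.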